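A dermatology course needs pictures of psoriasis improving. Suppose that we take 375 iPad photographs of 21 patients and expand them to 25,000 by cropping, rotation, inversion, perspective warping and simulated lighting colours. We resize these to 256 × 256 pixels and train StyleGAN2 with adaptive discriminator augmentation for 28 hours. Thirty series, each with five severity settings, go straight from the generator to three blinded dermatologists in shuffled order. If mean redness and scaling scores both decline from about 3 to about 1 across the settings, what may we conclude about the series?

Let's follow what each step does to the pictures. Cropping, rotation and warping change the geometry, but give us no new patients, so we still have 21 people's psoriasis. The simulated lighting does something extra. Because we apply it to the training set beforehand, the generator can learn those tints as real variation, and a severity setting could partly turn down a red cast.

How much could that explain? It would need to move redness by two points and also make scale disappear. Dermatologists judge a plaque against the surrounding skin, and a global tint shifts both while leaving flakes and edges largely in place. With scaling falling just as far, lighting is an unlikely main explanation. A glance at the uninvolved skin along each series would show any contribution.

Next we have the resizing and the small source set, which could blur fine scale or distort colour and texture. A general loss of quality would affect all five settings, though, and would not by itself produce an ordered decline. Adaptive augmentation helps with limited data, and scores near 3 tell us that enough redness and scale survive for specialists to grade. Some artefacts are likely, but they would have to track the setting and imitate both signs to overturn the result.

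Finally, the images go straight to the raters, so we have not picked flattering examples, and shuffling stops them from inferring improvement from the order.

We may therefore conclude that the settings work: on average, these series show what dermatologists see as progressively milder psoriasis, with redness and scaling each falling by about two points. That supports using them as labelled synthetic illustrations of improvement, after viewing each series chosen for the course. The scores do not establish that they reproduce a real patient's course under treatment, or cover the full range of skin tones and presentations.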